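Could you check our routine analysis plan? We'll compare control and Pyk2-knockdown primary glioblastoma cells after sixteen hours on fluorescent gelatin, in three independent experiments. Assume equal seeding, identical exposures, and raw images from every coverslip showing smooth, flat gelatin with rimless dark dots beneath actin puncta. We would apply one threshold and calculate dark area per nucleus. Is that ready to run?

You're measuring loss from a thin coating, and coatings can be dragged away as well as broken down. Pyk2 knockdown can make some primary glioblastoma lines tear gelatin, probably through increased tension, which inflates their degradation score and may hide an inhibition.

That error requires displaced film, which shows as folds or sharp gaps with bright, bunched margins. The images that you describe cover both groups after the full incubation, and the gelatin is flat throughout, with dots typical of digestion.

On that basis, go ahead with ordinary thresholding. Choose one cutoff using intact gelatin and clear digestion, divide dark area by nuclei for each coverslip, and compare groups across the three experiments.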